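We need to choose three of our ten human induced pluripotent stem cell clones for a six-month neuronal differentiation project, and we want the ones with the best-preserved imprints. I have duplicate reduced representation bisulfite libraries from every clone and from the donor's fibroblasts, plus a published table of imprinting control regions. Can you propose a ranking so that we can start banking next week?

Settle what counts as each region before ranking anything. Published limits are approximate, and your reads may cluster between two listed segments or just beyond one. Filtering strictly could hide a damaged locus and put a faulty clone in your bank.

1. Compare clones with fibroblasts across the genome, then display all covered CpGs within 2 kb of each locus, including those between segments.
2. Find stretches that are about half methylated in fibroblasts and sharply depleted in both libraries of an affected clone. Combine segments connected by these stretches, and lengthen ends only as far as the behaviour persists. Most entries will probably stand.
3. Apply one final map to everyone. Score each region as the mean percentage methylation of all CpGs with at least 20 reads in every library, keeping the original scores and site counts alongside.
4. Favour clones with the fewest regions departing from fibroblast values. Record a locus as unknown if its surroundings also lack coverage or the fibroblasts lack the imprint.

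If a redrawn boundary changes your top three, verify it with an allele-specific assay before banking.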